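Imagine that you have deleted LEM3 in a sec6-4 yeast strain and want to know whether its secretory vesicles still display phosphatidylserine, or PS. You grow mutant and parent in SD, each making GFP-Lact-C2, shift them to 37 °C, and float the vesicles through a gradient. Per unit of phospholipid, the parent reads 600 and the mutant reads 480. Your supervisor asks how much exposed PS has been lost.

You would like to answer twenty percent. But that assumes vesicles without PS would read zero, and they don't. They still carry probe, and dividing one strain by another cannot cancel something added to both.

So you grow a third strain, sec6-4 cho1Δ, which cannot make PS. Give it the same probe and the same SD, and rerun all three with 1 mM ethanolamine, which it needs. Subtract its reading from each of the others, and only then divide.

Suppose it reads 400 and the others stay put. Your mutant has 80 units above background, and your parent has 200. Eighty over two hundred is forty percent remaining. You have lost sixty percent!

A background that high is plausible in SD, though the evidence is slim and the cause unknown. Measure yours, and never borrow one from rich medium.

Do this for independent preparations, show the uncertainty, and test the mutant against both controls. Remember, too, that we have assumed equal backgrounds and a linear response. If the controls overlap, you cannot answer your supervisor yet.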